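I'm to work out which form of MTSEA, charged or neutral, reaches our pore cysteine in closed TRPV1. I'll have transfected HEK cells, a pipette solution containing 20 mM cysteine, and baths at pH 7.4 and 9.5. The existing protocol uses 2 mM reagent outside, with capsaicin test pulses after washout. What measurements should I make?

The familiar objection is that MTSEA crosses membranes and attacks from inside, but the pipette cysteine will scavenge it.

What bothers me is testing a requirement by partly removing something abundant, since the leftovers may be nearly sufficient. Sea urchin skeleton genes need β-catenin, yet still switch on if its synthesis is stopped shortly after fertilization, because enough has already been made.

At pH 9.5, my leftovers would be about 0.18 mM charged MTSEA. I could see little slowing and wrongly rule that form out.

Modification in this pore can be almost saturated at 2 mM, probably awaiting a slow rearrangement, so tenfold less active reagent may only halve the rate, and extra thiolate needn't raise it. I'll therefore measure time constants at 2 and 0.1 mM in both baths. I'll plot them against the inverse concentration of each form, using pKa 8.5 and a free intercept, and favour the form that ranks all four along one rising line.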